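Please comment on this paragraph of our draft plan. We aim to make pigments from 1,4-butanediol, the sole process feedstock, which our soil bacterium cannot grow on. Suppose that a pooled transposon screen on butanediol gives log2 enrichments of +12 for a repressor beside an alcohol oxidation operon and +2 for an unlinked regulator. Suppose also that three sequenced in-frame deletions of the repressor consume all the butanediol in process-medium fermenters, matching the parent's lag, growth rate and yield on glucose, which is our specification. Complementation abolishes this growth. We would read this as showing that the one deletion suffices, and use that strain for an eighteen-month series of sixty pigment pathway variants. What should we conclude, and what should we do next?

Let's start with the size of those enrichments. A log2 value of +12 is about four thousandfold, whereas +2 is fourfold, so the repressor hit outweighs the other by a factor of a thousand. That fits an operon which can oxidise butanediol but is normally switched off. Still, a pooled screen only nominates a gene, so I'd look to the rebuilt strains for sufficiency.

Could the deletion merely permit feeble growth, with a second mutation taking over in the fermenter? A variant starting at one cell in a million needs about twenty doublings to catch up with the inoculum, which means twenty hours or more at hourly doubling. You would see a long and probably variable lag. Instead, three sequenced deletions match the parent's lag on glucose. Their being in frame argues against polarity, and complementation ties the growth to loss of the repressor.

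What about cross-feeding in the pool, or growth on something else in the medium? The pure strains grow by themselves and consume all the butanediol. I might also worry that the first oxidation outruns the later ones, leaving toxic aldehyde or 4-hydroxybutyrate behind. But substantial carbon stranded that way should reduce yield, and toxicity should reduce growth rate. Both meet your specification in the process medium.

Then there is the unlinked regulator. A fourfold gain over, say, twelve generations is only about 12% per generation, and it might reflect better scavenging of products released by neighbours. Even if the effect is real, there is no shortfall for it to repair. Eighteen months sounds like time for evolution, but sixty variants built from a frozen parent do not amount to continuous culture, and a deletion cannot simply revert. Pigment pathways may strain precursor supply, though that is what the series will explore.

So I agree with your reading, and with good confidence. The single deletion suffices for growth on butanediol to your specification. Keep the paragraph as it stands and start building the pigment variants in that strain.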